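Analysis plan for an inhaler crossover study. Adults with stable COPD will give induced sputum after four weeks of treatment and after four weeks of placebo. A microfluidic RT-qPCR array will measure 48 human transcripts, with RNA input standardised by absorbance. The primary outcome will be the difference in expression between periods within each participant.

A hasty comparison could mistake unequal RNA input for a treatment effect. Conventionally extracted sputum keeps bacterial DNA despite a genomic DNA eliminator column, and absorbance includes it. Pairing will not cancel a contribution that changes between visits.

At both visits, one million cells will therefore be vortexed for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads in the recommended volume of RNeasy Plus Mini lysis buffer. After 1 minute at 12,000 × g, the supernatant will enter that kit's eliminator column, and RNA will be purified from the flow-through. This renders bacterial DNA undetectable by endpoint PCR, presumably by opening bacteria that the buffer spares, and yields lower Ct values than repeated DNase. TRIzol, Direct-zol and TriPep are excluded because they leave DNA even with beads.

Universal bacterial PCR on RNA without reverse transcription will verify clearance, using prescreened polymerase, extraction blanks and spiked aliquots. Because bacterial RNA remains, expression will be normalised to human reference genes. A pair will enter the primary analysis only once both extracts pass.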